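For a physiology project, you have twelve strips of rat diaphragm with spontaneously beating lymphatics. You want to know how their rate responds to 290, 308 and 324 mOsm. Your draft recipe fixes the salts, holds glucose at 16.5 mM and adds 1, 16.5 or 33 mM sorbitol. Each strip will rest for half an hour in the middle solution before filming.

**1. Would a rate change measure osmolarity alone?**

No. Sorbitol slows these vessels even at constant osmolarity, by about a fifth at 16.5 mM and half at 33 mM when replacing glucose. Its dose tracks osmolarity here, probably exaggerating responses in both directions. Dividing by baseline cannot separate the two causes. Use the same concentrations of mannitol, and confirm them with an osmometer.

**2. Can the half-hour rest stay?**

Yes, but move it to glucose-only buffer. Mannitol preserves frequency reliably for only about 20 minutes, which that rest would exhaust. Afterward, film 5 minutes in the mannitol control and 15 in one test solution per strip. Count each minute, reporting peak and late rates against baseline and time-matched controls.

**3. What needs checking beforehand?**

High glucose can itself suppress contractions, so compare your resting and recording levels with about 5 mM. Then, at non-suppressive glucose and equal osmolarity, compare 20 minutes in the mannitol control with glucose-only buffer. Record only for as long as they agree.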